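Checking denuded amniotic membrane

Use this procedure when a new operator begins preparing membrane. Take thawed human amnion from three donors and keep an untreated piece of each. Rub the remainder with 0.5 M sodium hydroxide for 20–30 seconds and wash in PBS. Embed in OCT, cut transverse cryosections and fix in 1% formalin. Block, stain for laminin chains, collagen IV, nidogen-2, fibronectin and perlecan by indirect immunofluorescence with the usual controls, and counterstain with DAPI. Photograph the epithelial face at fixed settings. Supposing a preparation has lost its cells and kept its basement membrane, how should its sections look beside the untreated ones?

The basement membrane lies immediately beneath the cells being removed, so it also meets the 0.5 M sodium hydroxide. Alkali of this strength can denature and extract matrix proteins, which raises the question of whether even a good preparation will lose its staining. Exposure, however, lasts only 20–30 seconds and ends with a wash. Cells disintegrate in that time, whereas the basement membrane is an insoluble, interconnected network that is initially covered by those cells and takes longer to damage. A correctly treated piece should therefore stain much like its untreated partner, and the clear difference should be in the DAPI channel.

Untreated sections should show a single, regular row of nuclei along the epithelial face. Directly beneath it, collagen IV, nidogen-2, perlecan and the laminin chains present in amnion should form a thin, continuous line. Fibronectin should stain this region and extend through the stroma, and some of the other markers may also give weaker stromal staining.

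In treated sections, the row of epithelial nuclei should be absent. The same continuous line should remain, now forming the free surface of the tissue, with broadly similar brightness at the fixed settings. Scattered nuclei deeper in the stroma belong to mesenchymal cells and do not indicate failed removal of the epithelium. Negative controls should show no linear staining.

Compare each treated piece with untreated tissue from the same donor, since thickness and brightness vary between placentas, and examine several fields away from folds and cut edges. Patches of surface nuclei indicate incomplete rubbing. Gaps or marked fading across several markers, where the untreated line is intact, indicate excessive force or exposure.

Accept the operator's preparation when all three donors show a surface free of epithelial nuclei with an unbroken basement membrane line.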